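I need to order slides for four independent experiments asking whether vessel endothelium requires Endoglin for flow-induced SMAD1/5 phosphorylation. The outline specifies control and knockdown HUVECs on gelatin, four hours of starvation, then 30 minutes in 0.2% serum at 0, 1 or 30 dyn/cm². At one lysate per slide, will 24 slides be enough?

Before multiplying, I notice that we would judge necessity with an input nearly removed. Shortage can make anything that improves capture seem indispensable, and replication only makes that bias more convincing. Serum supplies BMP9/10 and Endoglin helps catch them, so these slides would overstate the requirement, probably through lack of ligand.

I have to budget for three known outcomes: knockdown blunts acute induction in 0.2% serum, leaves it detectably unchanged in 20%, and increases pSMAD1/5 after a day in 20%. My main blocks will therefore be unstarved cells in 20% serum, one harvested at 30 minutes and one at 24 hours. The starved block stays for comparison.

Each block needs both cell groups at all three shear settings, with static slides in matching medium. That makes 18 slides per experiment. I'll order 72 and compare knockdown with control within each block.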